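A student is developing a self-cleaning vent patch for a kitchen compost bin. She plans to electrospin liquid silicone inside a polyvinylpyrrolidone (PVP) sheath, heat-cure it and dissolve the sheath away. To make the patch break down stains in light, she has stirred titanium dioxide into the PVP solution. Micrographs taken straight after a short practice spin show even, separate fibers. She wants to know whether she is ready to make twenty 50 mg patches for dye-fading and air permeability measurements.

**1. Do her micrographs show that the patches will breathe?**

No. The sheath holds each fiber's shape whatever the state of the core. With ZnO in the sheath, normal-looking silicone fibers can become an almost airtight film after curing and washing, even when only about 1 wt% oxide remains. Hindered crosslinking or mixing of the layers may be responsible, but neither is proven.

**2. What order of work avoids this risk?**

She should finish the fibers before they meet any particles. She spins with plain PVP onto mesh at 100 °C, cures there for 24 hours and rinses three times in ethanol. The ZnO recipe then supplies 4–14% of the mat's mass at 0.1–0.35 mg/mL in isopropanol. For her patch, 10% means 5 mg, or 20 mL at 0.25 mg/mL. The immersed mat receives two hours of 365 nm light at 5 mW/cm², followed by rinsing and drying.

**3. Will titanium dioxide behave the same way?**

The evidence covers only ZnO. Before fading any dye, she should compare airflow through fully washed patches made both ways and several oxide-free controls.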